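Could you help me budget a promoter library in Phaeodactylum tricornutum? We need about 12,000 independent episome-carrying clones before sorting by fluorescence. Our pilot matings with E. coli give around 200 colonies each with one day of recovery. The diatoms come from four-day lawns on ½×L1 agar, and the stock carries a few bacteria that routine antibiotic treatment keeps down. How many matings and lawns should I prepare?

The usual calculation scales the pilot to 60 matings, but that locks in the low yield of diatoms raised on mineral agar. Adding 5% LB to the lawns roughly doubles the harvest and also doubles the exconjugants from a fixed number of cells. Provisionally budget 30 matings and a quarter of the lawns you would otherwise need, plus spares.

Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Grow the lawns on this for four days at 18°C under lights. Your sparse bacteria are no reason to omit LB, but check microscopically for overgrowth. Adjust to 5 × 10⁸ diatoms/mL and mate as before on the same agar.

Keep your one-day recovery. A second day gives about three times the colonies, but some may be siblings that add no diversity.

The benefit is known from only one strain, so first mate equal cell numbers from both media. Divide 12,000 by the new colonies per mating to fix your final budget.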